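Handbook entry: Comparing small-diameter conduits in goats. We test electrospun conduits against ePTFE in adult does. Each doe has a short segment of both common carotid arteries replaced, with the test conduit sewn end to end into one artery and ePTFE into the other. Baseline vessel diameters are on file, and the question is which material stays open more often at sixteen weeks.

1. Confirm where the grafts drain. Bilateral carotid-to-jugular grafts can narrow both jugulars within about four weeks and cause brain edema, which favors one per goat. Reports are mixed, so check veins by ultrasound whenever you use that model. These conduits join artery to artery, so that concern does not apply.
2. Implant both sides as planned, randomizing which receives ePTFE, because pairing saves animals and controls for differences between them.
3. Scan on the usual schedule and analyze patency as paired data, counting every implant so that failures remain visible.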